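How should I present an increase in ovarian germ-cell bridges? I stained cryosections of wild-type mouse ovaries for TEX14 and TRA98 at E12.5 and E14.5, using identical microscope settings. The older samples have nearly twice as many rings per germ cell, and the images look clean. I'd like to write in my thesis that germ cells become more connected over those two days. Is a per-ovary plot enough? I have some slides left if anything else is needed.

A ring shows up in your images after two events: a dividing germ cell leaves a bridge, and that bridge gathers enough TEX14 to be seen. The second event lags. Roughly half of RacGAP-positive bridges have TEX14 at E12.5, compared with roughly 90% at E14.5. You could therefore get your entire increase without any change in bridges per cell.

Use your remaining slides to separate the two. Add RacGAP to your TEX14 and TRA98 stain, plus a membrane marker if you have a free channel. Collect stacks with steps of at most 0.5 µm, as the rings measure about 1 µm.

Leave the TEX14 channel hidden while you find bridges. Accept any RacGAP ring or edge-on bar that connects two germ cells, scrolling through the planes to rule out remnants and ordinary midbodies. Resist the urge to keep only double-labeled structures, which would simply give you your current count again.

Afterward, go back and rate TEX14 on each bridge as absent, partial or complete. Patches count as positive, since that is how it first appears. You should find RacGAP on virtually all TEX14 bridges, so troubleshoot the stain if you don't.

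For each ovary, total the RacGAP bridges (B), their TEX14-positive subset (T) and the germ cells (N) within the same volume. Plot B/N for abundance, or 2B/N for connections per cell, and put T/B beside it for maturity. Your claim needs B/N to increase. Don't borrow my percentages as correction factors, because the evidence for them is slim and your own T/B is the check. Also bear in mind that staining won't prove that a RacGAP-only ring is open or will last.

If restaining fails, label the axis "TEX14-positive bridges per germ cell" and say that maturation alone could explain the doubling. Leave cyst size out unless you measure it by sparse lineage labeling.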